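A hasty reader of a meat sample's bacterial profile might decide that Carnobacterium is scarce. Yet broad primers for the marker gene gyrB also amplify its relative, parE, which supplies most of that organism's reads. Discard them as off-target, and other bacteria appear to dominate.

Brain scans invite a similar mistake. Once corrupted frames are deleted, a restless person's average head motion can look ordinary. That average omits the worst movements and says nothing about how much of the scan is gone. In both cases, a figure calculated from the remainder is mistaken for a description of the whole.

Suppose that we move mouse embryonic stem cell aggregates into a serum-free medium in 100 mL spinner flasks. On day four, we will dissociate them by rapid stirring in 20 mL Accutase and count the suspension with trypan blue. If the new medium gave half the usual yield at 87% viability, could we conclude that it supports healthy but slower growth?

Both numbers come after a treatment that can eliminate fragile members of the population. Burst cells, like rejected reads, drop out of the total. Viability, like average motion, is then calculated without the worst cases. We might blame growth for a loss at harvest. Unlike deleted data, however, burst cells cannot be retrieved, so the check must begin beforehand.

With pluripotent aggregates in Vertical-Wheel vessels, stirred dissociation after a medium change can lose 30–70% of cells while viability exceeds 80%. For mouse cells in spinners this is only a suspicion, but it leaves the conclusion open.

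In each medium, withdraw 3 mL of fully suspended culture before harvest. Pellet it and digest in 1 mL Accutase at 37°C for as long as the flask, flicking every five minutes and triturating only at the end. Scale the count to the remaining culture volume, then divide the harvested total by it. Low recovery would suggest shear sensitivity, since enzyme time was equal. Conclude that growth was poorer only if the pre-harvest count is itself lower.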